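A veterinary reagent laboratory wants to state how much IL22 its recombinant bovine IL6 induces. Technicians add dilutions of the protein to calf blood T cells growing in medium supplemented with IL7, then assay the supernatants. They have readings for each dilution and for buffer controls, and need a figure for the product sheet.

Write the signal as background b, an IL6 effect x, an IL7 effect y and their interaction z. Buffer wells contain b + y, while treated wells contain b + x + y + z. Subtraction leaves x + z, even when y is negligible.

Isolating x therefore requires washing out IL7 and comparing IL6 with buffer. Repeat alongside with IL7 restored, including submaximal IL6 doses. The difference between the two increases is z. Recalculate per viable cell, because poorer survival can imitate synergy. Evidence comes from one mouse line, so z needs measuring in cattle.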